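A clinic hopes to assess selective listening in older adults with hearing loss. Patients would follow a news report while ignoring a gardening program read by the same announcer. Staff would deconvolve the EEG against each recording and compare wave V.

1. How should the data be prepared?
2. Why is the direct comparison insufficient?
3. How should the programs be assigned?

1. Zero the EEG during either program's long pauses, keeping its timing, and deconvolve both responses from that signal. Choose the cutoff from unmasked averages around pauses of various lengths.

2. Half-second pauses evoke attention-dependent cortical activity that smears across zero lag and can resemble a brainstem effect. This is established for normal-hearing adults hearing resynthesized audiobooks, so check these patients' negative-lag baselines too.

3. One announcer's programs can yield unequal responses even without attention. Have patients both follow and ignore every passage, in counterbalanced order.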